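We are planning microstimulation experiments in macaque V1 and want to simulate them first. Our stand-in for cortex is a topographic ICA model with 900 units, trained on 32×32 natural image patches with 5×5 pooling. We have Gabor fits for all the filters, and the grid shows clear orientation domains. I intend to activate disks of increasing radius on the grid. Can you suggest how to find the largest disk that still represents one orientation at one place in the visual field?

First establish whether a disk on your grid resembles a disk of cortex. That requires smooth retinotopy, and topographic ICA is only locally retinotopic. It groups units by correlated energy, so separate grid domains can cover the same image location with conflicting orientations. Good coverage is no reassurance, because a scrambled map covers the field very well.

1. Drop units whose Gabor fit has a mean absolute error above 12.5% of the filter's range. You should lose only a few percent.
2. Draw each remaining unit at its fitted (x, y) center, using a cyclic color scale for orientation modulo 180° and no smoothing. This is the map that decides the matter. Keep the grid beside it for comparison.
3. Divide orientation into K equal ranges, running the analysis with K = 4, 5 and 6.
4. For each class of M units, count the centers in B equal spatial bins, choosing B near M.
5. Calculate the Kullback–Leibler divergence from a regular lattice, D = Σ p log(pB), where p is a bin's share of the centers. Empty bins add zero.
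6. Find the percentile of D among 10,000 sets of M uniformly random points in the same region.

An ordinary percentile means no detectable domains. The lowest 5% means that like orientations are spread more evenly than chance. Both count against primate-like organization. A high value is inconclusive, since unevenly placed centers also produce one, so compare it with values from shuffling orientations among the fixed centers. Also confirm that you can detect synthetic domains with your unit count, field size and realistic receptive-field scatter.

I expect your domains to disappear. If they do, use a model with verified smooth retinotopy to choose the stimulation radius. If they survive, compare their spacing and pinwheels with V1, and then run your disks.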